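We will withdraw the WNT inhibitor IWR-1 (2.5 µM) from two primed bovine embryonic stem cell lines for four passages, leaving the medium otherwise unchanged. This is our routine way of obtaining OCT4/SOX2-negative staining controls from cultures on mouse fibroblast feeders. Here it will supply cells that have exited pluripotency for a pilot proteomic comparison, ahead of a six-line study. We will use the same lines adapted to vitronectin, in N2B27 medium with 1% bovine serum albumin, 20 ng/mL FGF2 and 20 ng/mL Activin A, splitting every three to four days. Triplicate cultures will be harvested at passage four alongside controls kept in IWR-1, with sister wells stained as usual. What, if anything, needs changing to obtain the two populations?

Let's start with why withdrawal works for your staining controls. Removing IWR-1 only releases a brake, so the cells differentiate if there is WNT around to drive them. Your routine cultures sit on fibroblasts, which can supply WNT ligands along with other signals. On vitronectin that source is gone, and you'd be relying on what the stem cells make themselves.

Could that be enough? Possibly, but the feeder result can't tell us, and neither can their growth on vitronectin with the inhibitor present. N2B27 and albumin aren't a dependable replacement source. Meanwhile, you're still adding FGF2 and Activin A at 20 ng/mL each, the very signals that sustain primed pluripotency. So there's a real risk that the withdrawn cells stay largely OCT4/SOX2-positive, or become a mixture, though labs have had differing results when withdrawing IWR-1 without feeders.

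Would four passages take care of it? Twelve to sixteen days is ample to clear the drug and dilute old protein, but time won't supply a missing signal, and splitting may favour undifferentiated cells that reattach well. Your sister wells would reveal the failure, though only once the cultures had been grown and harvested.

Going back to feeders would put mouse proteins into the comparison. A WNT agonist would supply the missing push, but alongside Activin and FGF2 it could give primitive-streak-like cells that keep OCT4 for a while. Since you need cells that have exited, it makes sense to remove that support as well, accepting that the proteome will reflect this particular route out.

So I'd keep the controls as planned and change the exit arm: stay on vitronectin, remove IWR-1, FGF2 and Activin A, and add CHIR99021, starting around 3 µM. Try that first in a few wells of both lines, and start the proteomic triplicates once staining shows loss of both OCT4 and SOX2.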